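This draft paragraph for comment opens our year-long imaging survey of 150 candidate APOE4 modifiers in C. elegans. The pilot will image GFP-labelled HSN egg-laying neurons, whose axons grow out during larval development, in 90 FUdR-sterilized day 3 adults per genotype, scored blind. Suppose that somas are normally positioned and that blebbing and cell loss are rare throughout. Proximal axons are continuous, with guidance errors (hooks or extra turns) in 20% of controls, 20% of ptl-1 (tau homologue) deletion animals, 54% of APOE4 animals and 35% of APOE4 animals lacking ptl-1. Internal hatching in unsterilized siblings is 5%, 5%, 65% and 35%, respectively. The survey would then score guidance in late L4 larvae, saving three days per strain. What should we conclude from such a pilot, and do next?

Taken at face value, the pilot says that APOE4 misguides HSN axons, partly through ptl-1. Since the axons grow in larvae, scoring at late L4 seems to follow. However, the shapes were seen in day 3 adults, and calling them guidance errors assumes when they arose.

Degeneration is a poor alternative, given continuous axons and little blebbing or cell loss. Normal soma positions argue against faulty migration, and blind scoring makes observer bias unlikely. A uniform toxic effect of FUdR would not explain the differences between genotypes.

What FUdR leaves intact matters more. It blocks DNA synthesis and prevents hatching, but worms treated at the usual late larval stage are known to keep making eggs. An animal that lays poorly can therefore still become packed with them. The proximal HSN axon runs beside the uterus and vulva, where days of distension could push a correctly grown axon into hooks and turns.

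The numbers fit that possibility. Internal hatching of 5%, 35% and 65%, a sign of egg retention, accompanies error rates of 20%, 35% and 54%, almost a straight line. Miswiring that causes retention would give the same pattern, so the pilot cannot establish the direction. Deleting ptl-1 might improve laying and only secondarily straighten axons. Bends could also accumulate with adult age. In either case, late L4 larvae would have no phenotype, and the survey could spend a year scoring background.

It is fairly safe to conclude that APOE4 impairs egg laying and alters adult axon shape, with both effects partly dependent on ptl-1. A developmental guidance defect remains unproven, and the risk of secondary distortion is substantial.

The next step is to score the same four genotypes blind at late L4, with the same numbers and no FUdR, before any eggs exist. If the APOE4 excess and its suppression are already present, the larval survey can proceed. Otherwise, it should be rebuilt around adult egg laying.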